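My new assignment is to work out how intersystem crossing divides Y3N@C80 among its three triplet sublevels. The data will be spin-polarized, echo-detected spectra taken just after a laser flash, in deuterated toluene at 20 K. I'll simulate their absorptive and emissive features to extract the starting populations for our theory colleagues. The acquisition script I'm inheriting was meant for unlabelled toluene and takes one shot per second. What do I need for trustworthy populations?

A spectrum shows the starting populations only when its triplets are newly made. Older ones have already relaxed and would skew my fit. One second is only a few lifetimes, and solvent deuteration seems to stretch this lifetime by around a third, so I can't simply inherit that timing.

I'll trace my own sample's echo through roughly five lifetimes after the flash, reading τ from the slower component and halving the shot rate until both τ and the single-shot signal level off. Only spectra recorded with flashes at least 5τ apart will go into my simulation.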